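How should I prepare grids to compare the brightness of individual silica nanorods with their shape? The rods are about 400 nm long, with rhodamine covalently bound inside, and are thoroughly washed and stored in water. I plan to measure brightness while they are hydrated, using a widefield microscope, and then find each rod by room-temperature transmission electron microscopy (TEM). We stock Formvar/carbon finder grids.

Best answer: Dye leakage is the customary concern with fluorescent silica, but yours is chemically anchored and the excess has been washed away.

What catches my attention is that you will take one measurement wet and the other dry, with only an address to connect them. As a liquid layer thins, its surface pulls on anything not stuck down, shifting particles and drawing neighbors into contact. An address recorded earlier may then belong to a different occupant.

If your rods sit loosely on the carbon, you could lose most of your pairs or, less obviously, credit one rod with another's brightness. That would tend to wash out a real relationship with shape. Alignment beads cannot correct for rods that each go their own way.

For GFP-labeled cellulose nanocrystals, the solution is deposition in 1% gelatin, which keeps them spread out, fluorescent and fixed in place, yet visible by TEM. It is worth trying on silica, although both the need and the benefit have to be checked.

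Borrow the cellulose conditions to begin with. Mix a 0.002 mg/mL suspension with the same mass of 2% gelatin, incubate for 15 minutes at 45 °C, and cool. Apply 5 µL, blot 2 minutes later, and measure fluorescence promptly. Let the grid dry and add no further liquid. Prepare a gelatin-only blank and a gelatin-free rod grid alongside it. Adopt the gelatin mount if it preserves the arrangement of neighbors better and leaves rod outlines clear enough to measure.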